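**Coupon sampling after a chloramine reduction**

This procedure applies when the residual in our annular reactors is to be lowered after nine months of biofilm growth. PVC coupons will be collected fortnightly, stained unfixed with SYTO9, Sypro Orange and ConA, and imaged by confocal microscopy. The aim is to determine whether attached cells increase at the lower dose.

1. **Cut each coupon before staining, and reserve half for counts and ATP.** Biovolume can miss a rising population, as is known for heavy biofilms in one chloraminated supply.
2. **Image the other half, including vertical sections.** Large clusters can appear hollow. It remains unclear whether biovolume falls short through incomplete staining or a real lag in matrix.
3. **Sonicate the reserved half for 3 minutes in 50 mL of filtered, dechlorinated tap water.** This loosens cells without further disinfectant exposure.
4. **Scrape, rinse with 10 mL, sonicate the scraper for 1 minute in 5 mL, and pool.** This collects material left on the plastic and tool.
5. **Measure intracellular ATP and flow-cytometric total and intact counts per area.** Normalising makes unequal pieces comparable.

**Is success guaranteed?** No. Cell lysis, incomplete dispersal and extracellular DNA can distort the measurements. Their usefulness does not, however, depend on which explanation for the images is right. Process all coupons alike, and report an increase when counts and ATP rise, even if biovolume stays level.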